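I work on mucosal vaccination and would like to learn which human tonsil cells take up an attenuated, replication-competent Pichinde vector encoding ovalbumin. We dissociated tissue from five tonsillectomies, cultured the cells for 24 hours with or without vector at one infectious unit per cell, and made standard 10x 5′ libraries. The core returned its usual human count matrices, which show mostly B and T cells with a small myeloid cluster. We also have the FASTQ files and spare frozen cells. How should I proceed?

Go back to the FASTQ files before thawing anything. Your matrices cannot show the vector because the core's reference did not contain it, but its reads are probably there. It is easy to write off such libraries on the grounds that arenavirus RNA is not polyadenylated. In practice, the stock oligo-dT primer in the 5′ kit recovers both Pichinde and LCMV vector RNA, enough to flag about one blood monocyte in three after a day in culture.

1. Extend the human FASTA with the coding sequences of NP, GP, L, Z and ovalbumin, and give each a gene with an exon entry in the GTF. Rebuild the reference and realign exposed and unexposed samples alike. Everything else depends on this.
2. Check depth, and sequence further if you have fewer than 30,000 reads per cell.
3. Count any cell with a detected vector gene as positive. Calculate positives over total cells by donor and cell type. A single overall percentage would mislead, because your abundant lymphocytes will dilute any myeloid signal.
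4. Summarize load on its own as depth-normalized NP in the positive cells.
5. Verify that unexposed cultures are blank and look for concentration in the myeloid cluster. Then check empty droplets and lymphocytes in exposed cultures for ambient RNA, which unexposed controls cannot show. Require more counts if that background is substantial.
6. Contrast host genes in positive, exposed negative and unexposed cells of the same type.
7. If dendritic cells are too few, repeat with enrichment. HLA-DR selection also retains B cells, so expect a limited gain in tonsil.

Experience comes from cultured blood cells, so check the tonsil result by exposing spare cells and staining for NP by flow. Only clear staining with persistently poor counts would justify custom primers. Bear in mind that negative cells can include missed infections, and positive ones may not be making virus.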